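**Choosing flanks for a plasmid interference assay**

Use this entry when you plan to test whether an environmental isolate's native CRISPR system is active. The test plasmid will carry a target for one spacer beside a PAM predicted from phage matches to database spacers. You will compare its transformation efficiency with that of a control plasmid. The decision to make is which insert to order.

1. **Pool distinct spacers from one repeat family in one orientation.** Duplicates imitate shared ends, while mixed directions conceal them.

2. **Stack them by each end before searching.** Annotation can leave about eight repeat bases on every spacer. Strict searches can then lose targets, and displaced flanks can miss the PAM, so your insert could make an active system look inactive. This misassignment occurs in CRISPRCasdb's clustered short type I-B arrays of Leptospira interrogans serovar Lai. Its prevalence beyond them is unknown.

3. **Compare the repeat with a characterized relative on both strands.** Neighboring arrays can share the error and cannot vouch for each other. With only one or two spacers, rely on this comparison.

4. **Return any nearly universal terminal block to the adjoining repeat.** Lengthen the remaining outermost repeat equally into its flank. We do this to make the repeats whole, without a demonstrated gain over uncorrected searches. Leave varied ends or a single shared base alone when the repeat is complete.

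5. **Search and extract flanks using the checked boundaries.** Both target and PAM depend on them, so design the insert from these coordinates.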